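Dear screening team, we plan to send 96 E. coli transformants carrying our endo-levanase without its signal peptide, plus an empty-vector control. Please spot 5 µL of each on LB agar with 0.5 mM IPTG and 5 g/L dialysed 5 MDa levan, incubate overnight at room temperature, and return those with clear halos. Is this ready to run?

Thank you for the request. Small sugars contaminating the levan would be the usual concern, but dialysis covers that.

We would change the selection rule, which asks for a visible outcome on top of the activity. Such rules lose real positives that cannot produce the display. In mouse brain tracing, for instance, properly tagged neurons can seem absent because one fluorescent reporter barely shows their cell type. Your clones must both cut levan and render it transparent, so we could reject even very active ones.

On this medium, expressing E. coli makes the agar cloudier, forming a wide halo. A clear centre, still bordered by turbidity, appears with about 20 µg of purified enzyme. We propose returning clones with either change. To confirm them, melt plugs at 100°C and run 0.5 µL on silica thin-layer plates. Look for oligosaccharide ladders in halo plugs, with none in distant or control agar.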